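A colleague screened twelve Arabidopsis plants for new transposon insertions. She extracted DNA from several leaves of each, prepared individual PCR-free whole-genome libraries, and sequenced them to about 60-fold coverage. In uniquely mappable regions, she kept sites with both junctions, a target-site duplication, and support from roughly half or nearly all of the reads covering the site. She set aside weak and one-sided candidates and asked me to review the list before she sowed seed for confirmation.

Her filters are appropriate. Requiring both ends and typical abundance loses real insertions when libraries are amplified from the transposon, because differences in junction efficiency compound over many cycles. Calls then have to rest on recurrence in independently sampled tissue. Her libraries were PCR-free and covered the whole genome, so that cause is absent. At this depth in unique sequence, an inherited insertion should show both junctions and a read fraction roughly reflecting its genotype. I told her to keep the list and go ahead with the progeny tests.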